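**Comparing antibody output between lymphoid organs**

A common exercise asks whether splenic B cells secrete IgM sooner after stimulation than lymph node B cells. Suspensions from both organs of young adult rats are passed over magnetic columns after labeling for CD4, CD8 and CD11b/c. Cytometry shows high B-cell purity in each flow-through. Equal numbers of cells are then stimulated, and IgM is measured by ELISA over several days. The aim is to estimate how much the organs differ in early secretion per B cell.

Most marginal zone B cells in rat spleen bear surface CD4, and nearly half bear about as much as helper T cells, a feature that mice do not share. An anti-CD4 column should thus retain many of them while follicular cells pass. Because marginal zone cells are rapid IgM producers, their removal would make the spleen seem more like the lymph node. Neither high purity nor equal plating corrects this.

The comparison requires cells prepared without anti-CD4. Deplete both organs with anti-CD3 or anti-TCRαβ together with anti-CD11b/c, after verifying on unseparated cells that no reagent stains a wanted subset. Count splenic marginal zone cells (CD45RA-positive, HIS57-bright) and follicular cells before and after the column. For each, divide the number recovered by the number loaded, and interpret the ELISA as an organ difference only if these fractions are similar.

Cultures already made with anti-CD4 may lack half or more of their marginal zone cells. That figure is inferred from staining, so check it by comparing recoveries with and without the antibody. Repeat affected cultures instead of rescaling their results, since the CD4-low survivors may not be representative.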